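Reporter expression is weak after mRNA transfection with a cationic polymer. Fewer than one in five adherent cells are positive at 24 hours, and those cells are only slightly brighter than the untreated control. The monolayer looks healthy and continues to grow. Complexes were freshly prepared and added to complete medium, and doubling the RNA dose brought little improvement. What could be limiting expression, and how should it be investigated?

Poor delivery, particularly endosomal escape, is the likeliest limit, since extra RNA barely helps. Run these checks on one plate:

1. Transfect the same RNA with a commercial mRNA lipid reagent. Strong expression implicates polymer delivery. If both fail, try a validated, capped, nucleoside-modified mRNA to separate RNA quality from cell or detection problems.
2. Test half, double and quadruple the polymer to RNA ratio, forming complexes without serum and checking binding on a gel.
3. Transfect without serum for four hours, then restore complete medium. Improvement indicates serum interference.
4. Image labeled RNA. Little cellular signal suggests poor uptake, while bright internal puncta with weak expression suggest endosomal trapping or poor release.

Read at 6 and 24 hours. If trapping persists, switch to a lipid-modified polymer, lipid reagent or electroporation.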